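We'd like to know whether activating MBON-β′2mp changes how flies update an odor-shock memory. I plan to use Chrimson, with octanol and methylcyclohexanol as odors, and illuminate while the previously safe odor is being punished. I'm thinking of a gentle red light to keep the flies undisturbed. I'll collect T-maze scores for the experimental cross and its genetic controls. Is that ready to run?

Expand it to three light doses, keeping your gentle one and adding an intermediate and a high one, with genetic controls at all three. In these output neurons, activation effects on reversal sometimes emerge only at the highest dose, so dim light alone could miss yours. Simply turning it up is also unsafe, because other effects are detected only lower down. Replicate an isolated effect in fresh flies and report every dose. Accept a negative answer only after the entire series is null and you have verified that Chrimson works.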